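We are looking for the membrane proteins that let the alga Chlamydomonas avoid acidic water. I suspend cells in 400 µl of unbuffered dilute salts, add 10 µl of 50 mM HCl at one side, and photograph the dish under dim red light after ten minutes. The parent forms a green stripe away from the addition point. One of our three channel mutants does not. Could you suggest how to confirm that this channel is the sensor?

Your medium is unbuffered, and that matters because the dose mixes to about 1.2 mM HCl, enough to bring the whole dish near pH 3. Strong acidification can impair swimming or make Chlamydomonas shed its flagella. Your mutant might tolerate this poorly yet avoid a local gradient normally, and restoring the gene would rescue the stripe either way.

Measure the final pH, then switch to a sustained microinjection source that leaves the bulk unchanged. Try about 0.4 picoliters per minute of 25 mM HCl. These settings come from bacteria, so adjust dose and timing until the parent turns away with its flagella intact. Use a salt-filled needle at the same pressure to check for flow.

Keep the red light, and film from five seconds before insertion to about 30 seconds after. In at least three movies per strain, express nearby swimmers as a percentage of baseline. Test double and triple mutants too, since channels may compensate for each other. Losing immediate escape despite normal swimming would implicate a channel in avoidance, though it would not establish direct proton sensing.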